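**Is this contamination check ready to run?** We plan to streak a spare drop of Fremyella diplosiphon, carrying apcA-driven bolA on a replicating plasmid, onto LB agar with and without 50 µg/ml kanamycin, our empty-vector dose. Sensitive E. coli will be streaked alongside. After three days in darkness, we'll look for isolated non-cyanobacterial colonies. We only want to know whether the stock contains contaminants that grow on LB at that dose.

**Best answer:** Inactive kanamycin is the obvious worry, but your E. coli streak would expose it.

More interesting is that you're applying an empty vector's dose to a strain making a protein that is harmful in excess. Strong selection probably favors cells with extra plasmid copies, driving the product to lethal levels. With this construct, wild-type Fremyella lyses above about 3.5 µg/ml in liquid. Anyone propagating it needs low single digits, judged over several subcultures.

Your Fremyella may well die on these plates too, but you aren't scoring it or recovering anything from it. A resistant contaminant will form colonies whether the filaments in the streak live or burst, and the parent stock never touches the plate. Run the check as written at 50 µg/ml, and read it on day three.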